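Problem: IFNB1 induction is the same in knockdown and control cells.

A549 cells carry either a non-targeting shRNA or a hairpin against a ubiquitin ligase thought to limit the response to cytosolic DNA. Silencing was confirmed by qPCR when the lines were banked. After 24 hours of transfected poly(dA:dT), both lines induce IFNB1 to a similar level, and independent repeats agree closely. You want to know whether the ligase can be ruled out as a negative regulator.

Possible cause: The knockdown may have faded during the assay. A stimulus can partly or fully restore a silenced transcript within 24 hours, leaving two lines that hardly differ. The check at banking cannot reveal this. Neither can testing inducibility in control cells, where the transcript may stay flat.

Deciding check: Measure the ligase in the stimulated samples at harvest.

1. Collect RNA from both lines, each mock-treated and stimulated. Assay the ligase, IFNB1 and a stable reference gene in every sample.
2. Subtract the reference Cq from the ligase Cq to get ΔCq. Work out the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), once for mock and once for stimulated cells. A shift from 0.2 to 0.9 would mean that 80% silencing had become 10%.
3. Test the shRNA-by-stimulus interaction on ΔCq for the ligase and for IFNB1. Plot all four groups against the mock-treated control to identify the line that changed.

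Remedy: If stimulated R is near 1, record the result as inconclusive and continue.

4. Repeat the experiment with a knockout or an acute inhibitor, since neither relies on RNA interference. Also overexpress the ligase, which should lower IFNB1 induction if it is a suppressor.
5. To keep using the hairpin, follow ligase mRNA and protein across doses and harvest times. Choose conditions where depletion holds and IFNB1 is measurable but below its plateau.
6. Use cGAMP or STING knockout before assigning any effect to STING, because poly(dA:dT) can also trigger RIG-I.

If the protein stays depleted throughout, rebound is not the cause. Consider a saturated response, a bypass route, a redundant gene or a true absence of effect.

Caution: Support for rebound is narrow and confined to mRNA, and it has not been proven to weaken a phenotype. Finding it does not establish interferon feedback, as impaired silencing or transfection itself could be responsible.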